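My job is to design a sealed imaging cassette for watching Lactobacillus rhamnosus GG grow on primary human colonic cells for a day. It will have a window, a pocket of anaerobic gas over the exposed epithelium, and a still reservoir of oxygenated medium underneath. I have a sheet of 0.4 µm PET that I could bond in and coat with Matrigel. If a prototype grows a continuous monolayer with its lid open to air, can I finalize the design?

A healthy colonic sheet in air does not show that its support will withstand anaerobic coculture. In static inserts, monolayers on Matrigel-coated 0.4 µm PET become patchy under anaerobic gas and mostly die or detach after a day with this bacterium. They stay intact on 8 µm PET with a thin, anchored, dried collagen I film beneath the Matrigel. Since my cassette is a different housing, I will compare both supports in it through 24 hours of anaerobic coculture, scoring whole-membrane live-cell coverage. My drawings will start from the collagen-film version.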